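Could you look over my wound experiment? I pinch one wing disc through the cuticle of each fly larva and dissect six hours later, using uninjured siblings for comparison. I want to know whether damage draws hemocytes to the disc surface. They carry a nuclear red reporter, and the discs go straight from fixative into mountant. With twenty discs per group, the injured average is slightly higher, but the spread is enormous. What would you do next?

Direct mounting preserves a variable crowd of bystanders, so use washing to select for firmly attached cells.

Mount uninjured, injured and known recruiting discs after each of zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20. Look for sparse, uniform controls alongside a still populated positive control, probably at three or four washes. Harsh agitation can empty everything. Faster loss from uninjured discs is the very difference you want to measure.

Then repeat on new larvae with that schedule unchanged. Trust your own pilot, because the evidence comes mainly from cell competition and is mixed across labs.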